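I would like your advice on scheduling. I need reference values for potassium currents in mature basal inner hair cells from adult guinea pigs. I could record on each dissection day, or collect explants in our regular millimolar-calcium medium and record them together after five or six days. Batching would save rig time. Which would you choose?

Choose dissection day. In millimolar calcium, apical cells from young post-hearing gerbils lose fast BK current by about day 5, while survival and a large slow current disguise the change. Your adult basal guinea pig cells might regress too, though their timing and survival could differ.

Before any batching, compare acute tissue with final-day untreated cultures. Measure BK near −25 mV at 1.0 ms, and hyperpolarise from −64 mV for immature I_K1. About 40 µM calcium prolongs BK in gerbils but would need testing here. For your reference values, record acutely in 1.3 mM calcium.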